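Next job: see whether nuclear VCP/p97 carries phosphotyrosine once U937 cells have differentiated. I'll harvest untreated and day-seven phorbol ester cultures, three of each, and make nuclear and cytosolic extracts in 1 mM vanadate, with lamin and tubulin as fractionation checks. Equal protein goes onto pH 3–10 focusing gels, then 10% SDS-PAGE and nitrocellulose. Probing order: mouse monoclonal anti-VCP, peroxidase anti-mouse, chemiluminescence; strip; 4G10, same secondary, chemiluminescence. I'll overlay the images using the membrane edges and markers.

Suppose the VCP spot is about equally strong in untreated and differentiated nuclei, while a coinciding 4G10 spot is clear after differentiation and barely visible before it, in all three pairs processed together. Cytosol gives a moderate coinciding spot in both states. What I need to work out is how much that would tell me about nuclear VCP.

I'll follow the phosphate from the cell. During extraction, phosphatases could remove it, but vanadate and paired processing make selective loss from all three untreated samples unlikely. Cytosolic VCP could contaminate the nuclei, but turning a moderate cytosolic signal into a clear nuclear one would need substantial contamination, which tubulin should reveal.

During focusing, phosphorylated VCP may shift slightly towards the acidic end, and another phosphoprotein near 97 kDa could land alongside it. Matching both charge and size makes VCP the likelier owner, although an overlay cannot prove that.

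On the membrane, anti-VCP might survive stripping and light up again with the same anti-mouse secondary. Could that be my spot? Leftover antibody should track VCP abundance, which is equal in the two nuclear samples. The barely visible untreated spot therefore caps that contribution, and uneven stripping is unlikely to favour differentiation three times. The cytosolic spots lack that internal comparison, so I would check them with secondary alone after stripping.

I would read this as good evidence that nuclear VCP carries more phosphotyrosine after differentiation, with little change in its abundance. It doesn't give me the site, the fraction modified, or where phosphorylation occurred. Immunoprecipitating nuclear VCP under denaturing conditions, followed by 4G10 blotting or mass spectrometry, would confirm the assignment.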